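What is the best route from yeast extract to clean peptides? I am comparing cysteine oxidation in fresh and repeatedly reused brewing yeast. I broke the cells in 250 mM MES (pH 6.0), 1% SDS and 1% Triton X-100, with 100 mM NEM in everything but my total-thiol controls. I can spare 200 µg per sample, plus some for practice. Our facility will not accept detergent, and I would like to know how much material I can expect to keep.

Use SP3, in which ethanol deposits protein on carboxylate magnetic beads, and above all leave your pH where it is. Most protocols specify pH 7 or higher, and negative beads look like a poor match for SDS-coated protein. That reasoning can exaggerate losses severalfold. Plan on about 90% binding or better, probably because ethanol aggregates denatured protein and loosens the detergent while the concentrated buffer screens charge. The NEM can stay, and adding base would only make free thiols easier to oxidise.

1. Shear the DNA, which interferes with binding. Heat at 55 °C for 30 minutes if you have not already done so.
2. Bring 200 µg of protein to 200 µl with its own lysis buffer. Add 40 µl of a 50 µg/µl bead suspension and mix for five minutes.
3. Pipette in 400 µl of absolute ethanol to reach about 63%, and shake for five minutes.
4. Leave the tube on a magnet for two minutes, then draw off and save the liquid.
5. Wash the beads twice using 80% ethanol.
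6. Digest on the beads with 2 µg of trypsin and 2 µg of Lys-C in 50 mM HEPES, pH 7.7. Using both reduces missed cleavages.
7. Collect the peptides, elute once more and combine the two portions.

Support for this comes from albumin and mammalian lysates, so try your spare yeast extract first. Calculate the unbound fraction as supernatant concentration × supernatant volume ÷ input mass, using about 640 µl and 200 µg here. Make your standards in the same mixture of buffer, detergent and ethanol, or use a gel. If much more than 10–20% is unbound, examine assay background, ethanol percentage, bead quantity and shearing before suspecting acidity.

Assay the peptides separately. A final yield near half can be normal, because washing, digestion and elution also cost material.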